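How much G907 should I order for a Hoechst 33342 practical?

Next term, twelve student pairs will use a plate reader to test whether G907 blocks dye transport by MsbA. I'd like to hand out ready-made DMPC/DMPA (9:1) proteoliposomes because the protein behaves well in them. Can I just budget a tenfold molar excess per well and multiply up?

Try it yourself before ordering, or the class may conclude that G907 does nothing. Well-behaved MsbA can be hard to inhibit. For a substantial loss of ATPase activity, your lipids demand about thirty times the dose you propose. In the more native POPE/POPG (4:1), tenfold already brings activity down. Those figures describe ATP hydrolysis, and how closely dye transport follows them remains to be seen.

Make a trial batch in each mixture with an identical lipid-to-protein ratio. Set up solvent wells and wells at 10-, 100- and 300-fold excess, preincubate them equally at one temperature, and read both ATPase activity and transport. Check the 300-fold samples for clumped compound and leaky vesicles, because I can't promise they'll be free of either.

No response in either batch means your reagent or assay needs attention. A low-dose response in both means your plan is fine. If POPE/POPG responds at a far smaller dose, give the students those vesicles and base your order on that dose.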